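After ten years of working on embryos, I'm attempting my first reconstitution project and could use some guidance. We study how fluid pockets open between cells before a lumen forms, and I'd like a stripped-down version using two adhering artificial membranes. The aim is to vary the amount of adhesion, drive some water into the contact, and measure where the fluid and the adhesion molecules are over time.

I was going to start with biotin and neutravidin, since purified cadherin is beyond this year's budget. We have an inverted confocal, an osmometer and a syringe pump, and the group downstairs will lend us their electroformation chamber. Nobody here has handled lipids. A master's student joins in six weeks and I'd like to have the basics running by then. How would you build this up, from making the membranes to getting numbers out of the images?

I'd use giant vesicles (GUVs) adhering to a supported bilayer, then shrink them osmotically to drive water into the contact. The interface lies in one confocal plane, and biotin and neutravidin are a good starting pair.

Spend the first two weeks on GUVs. Buy DOPC, biotinyl-cap-PE and a red lipid dye in chloroform, handle them with glass in a hood, and store under argon at −20 °C. Start with 1 mol% biotin and 0.3% dye. Spread 20 µL at 1 mg/mL on each electrode slide, dry under vacuum for an hour and electroform in 200 mM sucrose at 10 Hz and about 1.5 V for two hours. Ask to watch a run downstairs first.

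Over the next fortnight, make bilayers. Dry the same mixture, resuspend at 0.5 mg/mL in HEPES-buffered saline, sonicate until clear and incubate on freshly plasma-cleaned glass for 30 minutes. Wash without ever exposing it to air. Once bleached spots reliably recover, omit the bilayer dye. Coat with 50 µg/mL green neutravidin for 20 minutes, wash thoroughly into saline matched to your sucrose (about 100 mM NaCl), and let GUVs settle, covered, for 30 minutes.

Use the last fortnight for shocks. Add glucose to a final 50, 100 or 150 mM, since much weaker shocks rarely open pockets. Record both channels every second for five minutes, then take z-stacks. Include a matched-buffer control. Pipetting into open wells is easiest, so save the pump for controlled ramps. The student can then vary biotin from 0.2 to 4%. Expect smaller pockets nearer the edge at the high end, because crowded bonds slow water and solute movement in the gap.

In Fiji, segment each contact and measure pocket number, area, position and lifetime, plus neutravidin intensity relative to nearby bilayer. Confirm pockets by lifted GUV membrane, since bilayer holes also look dark, and treat independent preparations as your replicates.

Biotin bonds are strong, so opening pockets push them aside intact, leaving dark holes. Even dense contacts that show no recovery after bleaching give way, because stretching drives bonds far harder than diffusion does. Check that total background-subtracted neutravidin intensity in the contact stays constant as pockets open, allowing for bleaching. Use the early frames, since bonds may jam again or break after several minutes. If you need cadherin-like unbinding, cholesterol-anchored DNA linkers are the natural next step, with strength tuned by sticky-end length.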